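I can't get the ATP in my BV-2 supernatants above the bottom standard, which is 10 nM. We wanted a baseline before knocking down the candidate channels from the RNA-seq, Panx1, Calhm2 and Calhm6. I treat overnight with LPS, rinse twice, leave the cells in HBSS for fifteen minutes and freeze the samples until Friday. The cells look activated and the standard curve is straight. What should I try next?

Try collecting during the first few hours of stimulation, without rinsing. My best bet is that you're missing the release, because ATP let out early is degraded overnight, the rinses remove what remains, and fifteen minutes in plain HBSS provides no fresh trigger.

Seed about 40,000 cells per well in a 96-well plate. The next day, change to 80 µl of low-serum medium, rest them for an hour, then gently add 20 µl to give 100 ng/ml LPS and 100 µM ARL 67156. Sample separate wells at 10 and 30 minutes and one, two and three hours, with matched inhibitor-only controls. Take the top half, spin cold at 300 g for five minutes and read immediately. Check LDH too, since a little cell death can look like release.

The next suspect is breakdown, as microglia carry CD39, and storage may cost you more. Spike 100 nM ATP onto cells for fifteen minutes, with and without ARL 67156, and also into a cleared supernatant that you read fresh and after freezing. Loss on the cells calls for more inhibitor and earlier sampling. Loss in storage means reading fresh, or heating cleared samples at 95°C for two minutes before storing at −80°C.

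Your curve also stops too high, because a healthy baseline can be below 10 nM. Extend it towards 0.1 nM in the collection medium, using white plates and a one-second integration. Include detergent-lysed wells to check detection, and medium diluted by a third with water as a positive control for swelling-induced release.

If LPS still does nothing, match the stimulus to the candidate. For Calhm6, let ATP accumulate for three hours in normal calcium-containing medium with 100 ng/ml LPS, 50 µg/ml poly(I:C) and 1 mM ARL 67156 throughout. These are macrophage conditions, so pilot them in BV-2. For Panx1, look for trovafloxacin-sensitive release during early apoptosis. Calcium-free buffer is worth trying for Calhm2, though its gating is less settled. Expect that to miss CALHM6, which probably stays intracellular until recruited to the surface. Hold off on the knockdowns until you have a reproducible stimulated signal to reduce.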